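Dear colleague,

To find where the silencing complex HUSH sits on chromosomes, researchers often track one of its components, MPP8. Unfortunately, MPP8 keeps other company as well, and can accumulate at sites that HUSH is leaving. It takes a measurement of the defining component, TASOR, to tell the two apart. Whenever we let a tag stand for its best-known bearer, we risk overlooking the others. That brings me to your proposal.

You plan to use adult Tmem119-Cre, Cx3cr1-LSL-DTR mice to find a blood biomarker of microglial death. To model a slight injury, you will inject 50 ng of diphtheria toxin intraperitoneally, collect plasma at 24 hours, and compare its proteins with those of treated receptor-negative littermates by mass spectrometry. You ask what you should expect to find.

You are letting two genes stand for microglia, much as MPP8 stands for HUSH, although the toxin can reach their other bearers and plasma samples them all. Your signal could therefore rise with no microglial death whatever. Your counterpart of measuring TASOR is to count directly which cells disappear.

In this cross the answer is known. Lung interstitial macrophages express both genes, and 50 ng efficiently removes them within 24 hours while sparing microglia. The dose shown to reduce microglia is about tenfold higher. I cannot predict which proteins will change, but you could easily name a product of dying lung cells as a brain biomarker.

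Please check both genes in a whole-body expression atlas and collect the organs it suggests, certainly lung. Pair plasma with cell counts on days 1, 3 and 7 after 0, 50, 150 and 500 ng, keeping interstitial and alveolar macrophages distinct. Retain your 50 ng group as a comparison, and reject as microglial death markers any proteins that rise while microglia remain intact.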